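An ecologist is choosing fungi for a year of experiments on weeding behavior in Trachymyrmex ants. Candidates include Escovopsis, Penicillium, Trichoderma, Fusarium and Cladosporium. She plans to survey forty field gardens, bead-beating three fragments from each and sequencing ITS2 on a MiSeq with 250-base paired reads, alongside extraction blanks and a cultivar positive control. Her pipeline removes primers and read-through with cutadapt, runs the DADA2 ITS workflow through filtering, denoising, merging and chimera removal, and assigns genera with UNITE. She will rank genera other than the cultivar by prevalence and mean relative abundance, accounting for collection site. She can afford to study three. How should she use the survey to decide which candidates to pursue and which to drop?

Forty gardens with three fragments each should separate common associates from occasional ones. Blanks address contamination, which matters for Penicillium and Cladosporium, and accounting for site keeps one locality from driving the ranking. Cultivar reads will reduce sensitivity, but should not greatly reorder the other genera.

The more serious risk is that one candidate disappears for technical reasons. ITS2 varies in length and composition, and GC-rich sequence or homopolymer runs, plausible in Escovopsis and its relatives, can produce poor reads that fail filtering or merging. Primer mismatches or sparse UNITE coverage could have the same effect. Removing read-through solves none of these problems, and the cultivar control shows only that the cultivar is recoverable. A genus could therefore look absent from all forty gardens while every control passes. Such a loss is far from certain, but it could eliminate the candidate most specialized on ant gardens.

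Rarity might also reflect efficient weeding. That limits the interpretation without defeating the survey, since fungi commonly present in gardens remain sensible subjects, provided abundance is not read as harmfulness.

No candidate should be dropped until the method has been shown to detect it. The run should include a mock community of all five genera, preferably garden isolates, in excess cultivar DNA, with each followed through filtering, merging and assignment. If all are recovered in roughly the expected proportions, she should take the top three by prevalence, using abundance to break ties. If one is lost or badly depleted, it should remain unranked until the responsible step is corrected or a specific PCR has measured its prevalence in the existing extracts.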